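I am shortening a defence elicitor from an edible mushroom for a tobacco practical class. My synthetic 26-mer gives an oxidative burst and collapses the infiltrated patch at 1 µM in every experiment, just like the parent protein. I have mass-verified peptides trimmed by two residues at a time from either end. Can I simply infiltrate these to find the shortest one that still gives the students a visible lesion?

Yes, use your peptides. Carrier fusions are needed when a free core triggers the burst but fails to kill, because the same segment may still kill when attached to maltose-binding protein. Your free 26-mer already kills reliably, so that concern does not apply.

Infiltrate the series at 1 µM, with the 26-mer and solvent on each leaf. Score on days two to five in three independent experiments, then confirm a peptide combining the tolerated trims from both ends. Report it as the shortest free peptide causing death at that dose.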